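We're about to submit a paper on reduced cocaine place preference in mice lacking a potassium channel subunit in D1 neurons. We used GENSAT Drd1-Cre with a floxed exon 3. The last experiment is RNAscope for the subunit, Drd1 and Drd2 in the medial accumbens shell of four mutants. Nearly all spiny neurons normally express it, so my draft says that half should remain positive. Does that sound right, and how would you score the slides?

Be prepared for nearer a quarter, because this driver can eliminate the mRNA from most shell D2 neurons too. Evidence across genes is lacking, so measure yours. Process Cre-negative and germline-null sections with the mutants, set thresholds on those references, and score blind. Even a deletion-directed probe can call about a fifth of null cells positive. For D1 and D2 separately, calculate retention from positive fractions as (mutant − null) / (Cre-negative − null). Unless D1 retention is near zero and D2 retention near 100%, don't attribute the behavior to D1 neurons alone.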